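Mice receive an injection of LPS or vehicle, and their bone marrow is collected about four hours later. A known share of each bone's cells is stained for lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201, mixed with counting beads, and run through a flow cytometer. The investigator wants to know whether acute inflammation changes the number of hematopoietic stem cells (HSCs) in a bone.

A cell is counted only if it is present and passes every gate. Let a bone contain N HSCs, of which a fraction f stain positive for CD201. A gate requiring CD201 finds N × f of them, so:

Observed ratio = (N treated ÷ N control) × (f treated ÷ f control).

This equals the true ratio only when f is constant. However, LPS sharply lowers CD201 within four hours. If f halves, an intact population appears half gone. Using CD201 to avoid inflammation-induced Sca-1 therefore creates false depletion.

N must come from a gate that holds steady at this time, namely live, single, Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells. The beads reveal how much of the tube was sampled, which gives:

N = (HSC events ÷ bead events) × beads added ÷ fraction of the bone's marrow stained.

Report f separately, setting its boundary with a fluorescence-minus-one control. A lower f with unchanged N indicates altered phenotype.

Evidence for this gate's stability is limited to four hours after 35 μg of intraperitoneal LPS in C57BL/6 mice. Other conditions need a pilot time course.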